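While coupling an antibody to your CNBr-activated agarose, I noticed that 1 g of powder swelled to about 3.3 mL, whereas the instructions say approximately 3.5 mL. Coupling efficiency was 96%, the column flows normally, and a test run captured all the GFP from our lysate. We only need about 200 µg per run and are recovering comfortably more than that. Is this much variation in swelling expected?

Yes, that is normal. The 3.5 mL figure is approximate, and a difference of about 6% can easily come from lot variation, settling time or reading the bed height. With 96% coupling and complete GFP capture, there is nothing you need to change.

To keep the column working well, re-equilibrate it in neutral buffer straight after any acid elution, and store it at 4 °C in PBS with 0.02% sodium azide, without letting it freeze or dry out. An occasional check of the flow-through for GFP fluorescence will tell you when capacity starts to fall.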